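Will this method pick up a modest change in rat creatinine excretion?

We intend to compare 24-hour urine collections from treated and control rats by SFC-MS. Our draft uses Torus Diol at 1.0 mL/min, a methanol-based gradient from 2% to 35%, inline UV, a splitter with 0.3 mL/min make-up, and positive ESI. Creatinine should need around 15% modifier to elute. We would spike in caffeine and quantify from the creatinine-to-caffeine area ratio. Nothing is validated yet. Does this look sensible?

Each of your ratios will come from two measurements made under different conditions. Caffeine reaches the source early, in an eluent that is nearly all CO2, while creatinine arrives later with more methanol. With your column and settings, a 2% start gives caffeine an area RSD of around 15%, despite make-up flow and steady retention times. A pulsing spray is the probable culprit. Dividing by that area adds noise that could hide a modest treatment effect.

I would start at about 10% now, while there is nothing to revalidate. Creatinine needs enough modifier to allow it, and the gradient gets shorter. Only informal experience says that this improves precision while preserving separation, and how far the scatter carries into biological samples is unsettled, so check with spiked, pooled rat urine.

1. Run six injections of one preparation starting at 2%, then six at about 10%, collecting UV and MS together.
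2. Work out 100 × SD / mean for the areas of caffeine and a later UV-absorbing peak, such as creatinine, in both detectors. If only the caffeine MS areas are erratic, suspect the MS end.
3. Check that their RSD falls at 10% and that your earliest peaks of interest are still resolved.

If UV is also noisy, or 10% doesn't help, look at your diluent, injection volume, points per peak and integration. If you see the early scatter but need the low start for separation, try a standard eluting with your analyte. Since urine contains creatinine, that would mean isotope-labelled creatinine. It isn't a demonstrated cure here, so measure its RSD too.

If your pool is already precise from 2%, you can keep that. If 10% calms the caffeine signal and the separation holds, run both groups of rats from 10%.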